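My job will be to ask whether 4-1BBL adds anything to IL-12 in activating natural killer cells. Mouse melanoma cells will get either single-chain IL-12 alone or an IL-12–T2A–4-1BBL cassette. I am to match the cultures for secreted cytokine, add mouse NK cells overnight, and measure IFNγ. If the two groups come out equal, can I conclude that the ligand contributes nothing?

I would be inferring that one protein is on the surface because its upstream partner is in the medium. But products of a single reading frame still have to be sorted individually, and exporting one may spoil membrane insertion of the next. That mechanism is only a guess, but I can't take arrival for granted.

My upstream partner is IL-12, and the unmeasured protein is 4-1BBL, a type II ligand. In this order it scarcely reaches the surface, while cytokine output looks ordinary. My two groups would effectively both be IL-12 alone. Equal IFNγ would have me dismissing a signal that the NK cells hardly received.

The cassette needs the membrane protein in front, even at the price of a tail on its receptor-binding end. I'll build full-length 4-1BBL without a stop codon or extra signal peptide, then T2A, then IL-12 with its own leader. At 48 hours I'll stain intact cells as well as measuring cytokine. Because the tail might weaken activity, I'll also include separate plasmids at equal total DNA, and interpret a null result only where surface ligand is confirmed.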